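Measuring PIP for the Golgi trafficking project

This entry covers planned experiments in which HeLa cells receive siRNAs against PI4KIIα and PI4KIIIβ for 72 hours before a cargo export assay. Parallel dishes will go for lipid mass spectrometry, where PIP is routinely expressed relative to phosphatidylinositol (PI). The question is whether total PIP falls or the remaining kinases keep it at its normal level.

1. Compare PI itself between silenced and control dishes, using at least three matched experiments and correcting only against the PI internal standard. A 15% fall in PI per cell would erase a 15% PIP loss from the ratio, however tight the replicates.

2. Do this even if the cells look healthy. Combined PIP5Kα/γ knockdown in MCF10A cells leaves viability without significant change yet lowers measured PI, perhaps through a decline in each cell's content. Treat that as a reason to test the PI4-kinase pair too.

3. Calculate a confidence interval for the PI difference. If it excludes shifts that would change your answer, use PIP/PI for its precision, and consider compensation if PIP holds.

4. Otherwise, try total protein or another independent input measure. Check its scatter first, since a noisy denominator can also conceal a modest loss.

5. If nothing is adequate, enter the PIP result as undetermined. Move to a 30-minute PI4-kinase inhibitor dose series against vehicle, repeat the PI comparison, and confirm with a second compound.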